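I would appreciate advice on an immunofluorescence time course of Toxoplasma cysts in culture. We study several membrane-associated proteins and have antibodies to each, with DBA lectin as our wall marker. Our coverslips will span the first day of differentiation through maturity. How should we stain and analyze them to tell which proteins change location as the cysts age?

Limit detergent on your localization coverslips to one 10-minute pulse of 0.01% saponin, and leave it out of every solution afterward. Do this after fixing for 10 minutes in 4% paraformaldehyde and quenching with 0.1 M glycine. The customary continuous saponin can extract GRA5 from mature cysts while largely sparing young ones, creating a convincing but false relocation.

The pulse will not give you DBA staining through day 3, so add two coverslips per age. Block one with 0.01% saponin and the other with 0.2% Triton X-100 for 30 minutes at room temperature, and maintain those detergents during staining. Saponin reveals walls at days 2 and 3. Triton reveals day-1 walls and shows what extraction looks like.

Choose cysts using transmitted light and a bradyzoite marker, then compare the proportion with peripheral signal across ages and treatments. Treat any loss that the pulse prevents as probable extraction.

Check each protein at your earliest and latest ages first, because proteins differ in sensitivity and this approach has not been established across strains or with longer fixation.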